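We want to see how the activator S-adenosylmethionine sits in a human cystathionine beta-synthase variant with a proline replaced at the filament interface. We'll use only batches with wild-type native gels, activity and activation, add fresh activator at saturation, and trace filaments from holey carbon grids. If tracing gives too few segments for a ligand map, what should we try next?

Poor occupancy is the first thing most people blame for a weak ligand map, but fresh, saturating activator makes that unlikely.

I'd look instead at how you approve batches. Your method needs a large assembly, while your tests can be satisfied by its pieces. Whenever quality control is easier than the real task, defective material can get through. Polymer particles carrying silencing RNA, for instance, can retain normal size and charge after a surfactant coating and still fail to enter cells, possibly because they break up in medium.

In your enzyme, dimers suffice for both catalysis and activation, and oligomer bands don't establish filaments on a grid. Weakened contacts may give way during dilution or freezing, though that is untested. This kind of variant can be mostly dimers and tetramers even with activator, with just some short filaments. More tracing would keep discarding most of your protein.

So repick the same micrographs as single particles, or better, begin that way. The substitution's position is reason enough, and a melting temperature below wild type's would strengthen the case. Use a dimer-sized blob, a box 1.5–2 times the dimer's length and a second, larger pick for tetramers. Classify without references or helical symmetry. Screen with and without activator separately, checking solubility first, because an interface variant can precipitate when it is added.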